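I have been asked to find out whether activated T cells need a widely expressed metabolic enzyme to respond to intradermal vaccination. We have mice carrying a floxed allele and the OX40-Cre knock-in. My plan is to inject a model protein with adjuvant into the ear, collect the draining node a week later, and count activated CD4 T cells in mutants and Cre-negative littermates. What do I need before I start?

My node drains skin, and this driver recombines a Rosa26 reporter in healthy epidermis and hair follicles. If keratinocytes lose my enzyme too, the node could change without any defect in its T cells. I need quantitative PCR for deleted and intact alleles in sorted keratinocytes, T cells and B cells from healthy mice of both genotypes. An ear biopsy cannot separate epidermal from germline deletion, but deletion in B cells would suggest the latter. If keratinocytes are recombined, I will first try mutant and control marrow in irradiated Cre-negative hosts. I will sort before I vaccinate.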